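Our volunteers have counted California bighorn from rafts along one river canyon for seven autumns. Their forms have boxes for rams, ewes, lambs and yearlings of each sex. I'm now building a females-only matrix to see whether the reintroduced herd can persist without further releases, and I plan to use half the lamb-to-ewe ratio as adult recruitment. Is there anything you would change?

Seen from a raft, yearlings of both sexes easily pass for ewes, so an unknown portion lands in the wrong box, differently on every trip. Your plan would therefore shortchange recruitment.

Divide lambs by ewes plus all yearlings to get R, which those mix-ups cannot affect. Have the matrix produce 0.5 × R × (adult females + 2 × yearling females) female lambs, taking all numbers from the same autumn. Although yearling females aren't breeding, counting them twice rebuilds your denominator, males included, provided volunteers encounter the two sexes about equally.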